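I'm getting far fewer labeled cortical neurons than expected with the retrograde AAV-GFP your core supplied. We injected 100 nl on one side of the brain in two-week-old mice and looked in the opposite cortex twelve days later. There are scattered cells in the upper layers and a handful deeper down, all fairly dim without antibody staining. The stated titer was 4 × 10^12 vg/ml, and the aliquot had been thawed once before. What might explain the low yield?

My best bet is a modest dose combined with an early, unamplified readout. You delivered about 4 × 10^8 genomes into a small territory, and retrograde expression usually keeps building for three to four weeks. Stain your existing sections with anti-GFP first. If many more cells appear, weak expression is the main problem.

Next comes placement or leakage. Check that the injection site spans the cortical layers, without reflux or spill into white matter, and that you're looking at its mirror-image region. Some areas, including most of V1 and the barrel centers, have few callosal connections anyway.

If the site is good and staining adds little, suspect uptake. AAV2-retro labels pathways unevenly, and often gives fewer callosal cells than conventional tracers. One previous thaw is unlikely to explain much, though poor local expression despite good placement would justify having the lot retitered.

Next time, use a fresh aliquot, ideally near 10^13 vg/ml, and inject 150 to 200 nl at each of three sites, split between two depths. Deliver about 50 nl/min, wait five minutes before withdrawing, and allow three to four weeks. Include far-red CTB in a couple of mice. Plentiful CTB with sparse GFP implicates the virus, while little of either implicates the injection.

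If your endpoint is fixed, inject earlier or, for simple counting, use CTB alone. Age affects what you label, though, since many callosal axons are pruned as pups mature. In somatosensory cortex, CTB placed in the callosum itself around P5 labels more deep-layer neurons, but includes ones that won't stay callosal.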